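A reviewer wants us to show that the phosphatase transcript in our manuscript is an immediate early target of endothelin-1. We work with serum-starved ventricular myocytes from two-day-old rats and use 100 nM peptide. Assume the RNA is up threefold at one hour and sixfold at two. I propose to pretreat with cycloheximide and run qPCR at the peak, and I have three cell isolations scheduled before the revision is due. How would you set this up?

Make the one-hour sample the deciding one, because that is when your transcript first rises. Cycloheximide partly suppresses the induction of a subset of transcripts in these cells at 1 h, while at 2 h their levels are not clearly different from those with endothelin alone. Resistance at your peak therefore cannot answer the reviewer.

From each isolation, plate eight wells: no treatment, endothelin, cycloheximide and both, for lysis at 1 h and 2 h. Give 20 μM cycloheximide 10 minutes before stimulation. Express each result as a fold change over the untreated well from that time.

If drug alone induces the RNA over twofold more strongly than endothelin, it qualifies as immediate early. Otherwise calculate percent inhibition as 100 × (endothelin fold − combined fold) / (endothelin fold − 1). A drop from threefold to twofold, for example, is 50%.

Show both times in the revision. Keep your claim if inhibition stays below 20% at both, and write "probable second phase" if it is 20–80% at 1 h, even with complete recovery at the peak.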